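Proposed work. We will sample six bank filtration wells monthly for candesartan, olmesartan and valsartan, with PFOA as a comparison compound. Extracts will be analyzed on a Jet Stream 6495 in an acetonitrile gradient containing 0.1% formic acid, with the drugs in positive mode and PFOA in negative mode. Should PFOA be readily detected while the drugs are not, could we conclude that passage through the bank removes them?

Review. This argument uses a strong signal from one kind of compound to give meaning to silence from another. But a shared mobile phase can be close to the best for the first and far from it for the second. A difference created in the instrument then looks like a difference in the environment.

PFOA belongs to a class that is fairly insensitive to the choice between formic acid and ammonium fluoride, changing by only 20–40% in negative mode. The sartans are much more sensitive to it, and formic acid is the poorer option. Your design thus leans toward apparent removal. Nondetects would show only that the drugs lie below limits that may be needlessly high, and any removal estimate would also need river concentrations and an allowance for dilution.

Please make 1 mM ammonium fluoride the starting condition. With your source, most sartans can respond about ten times more strongly as [M+H]+, well beyond the two- or threefold benefit one might assume. The effect is unexplained and its size has limited support, so include a verification. Run replicate standards at 5–10 ng/mL, injecting 2 µL with each additive, flushing between them and keeping the windows wide. Report each compound's ratio of mean areas and the concentration at which its weaker transition reaches a signal-to-noise ratio of 10. Check spiked well extracts with labeled surrogates, and express any remaining nondetects as upper bounds under the more sensitive method.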